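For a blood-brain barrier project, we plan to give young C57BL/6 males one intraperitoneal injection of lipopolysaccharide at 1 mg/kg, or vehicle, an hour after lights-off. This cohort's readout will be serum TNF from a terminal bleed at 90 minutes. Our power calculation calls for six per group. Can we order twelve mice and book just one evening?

Your numbers assume that one challenge will give enough signal without losing animals. That fails when a response appears only near the lethal dose. Fluorescein leak into the brain can behave that way, being slight at 3 mg/kg and accompanied by deaths at 5 mg/kg, so that two evening doses of 2 mg/kg serve better. Experience varies between labs, and a leak study would need to check it.

Your endpoint, though, is early serum TNF, which rises steeply after a single dose well below the lethal range and peaks at around your sampling time. Order the twelve and book one evening. Alternate treated and control mice, staggering injections so that each is bled at 90 minutes.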